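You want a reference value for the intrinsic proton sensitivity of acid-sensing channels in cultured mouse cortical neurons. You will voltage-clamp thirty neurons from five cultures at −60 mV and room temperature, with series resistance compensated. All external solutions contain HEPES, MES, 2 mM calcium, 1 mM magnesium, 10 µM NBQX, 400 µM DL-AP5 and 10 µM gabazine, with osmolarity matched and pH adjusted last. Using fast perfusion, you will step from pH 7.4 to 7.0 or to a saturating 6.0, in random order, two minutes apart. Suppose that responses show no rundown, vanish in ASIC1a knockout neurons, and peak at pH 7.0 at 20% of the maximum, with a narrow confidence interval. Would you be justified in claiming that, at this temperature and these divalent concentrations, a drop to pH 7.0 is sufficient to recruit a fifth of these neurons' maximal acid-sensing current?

The knockout tells me that the current requires ASIC1a, and random order with no rundown makes incomplete recovery an unlikely source of bias. Fast perfusion limits desensitization before the peak, while compensation limits the voltage error that would shrink the larger response. Calcium, magnesium and temperature all affect gating, but my claim specifies them. I trust the 20% as a measurement in this bath.

Calling the pH drop sufficient, however, implies that nothing else in the bath helps it. HEPES and MES are conventional buffers that bind little calcium. NBQX and gabazine are at a modest 10 µM. DL-AP5 stands out at 400 µM, several times what NMDA receptor block normally needs. It cannot bind enough of the 2 mM calcium to matter much, but it is a glutamate analogue, present at a concentration where even a weak site, with a dissociation constant of 1 mM, would be nearly 30% occupied. ASIC1a gating is sensitive to small charged molecules binding its extracellular domain, and selectivity among glutamate receptors says nothing about that possibility.

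How much would a small effect matter? At pH 7.0 I am on the steep foot of the activation curve. With a Hill coefficient near three, a shift of only 0.1 pH unit would turn a true 11% into the observed 20%. The saturating response would barely change, so normalizing would not cancel the error. The enhanced current would still vanish in the knockout, and because all thirty neurons saw the same drug, the confidence interval would still be narrow.

These data do not show that AP5 has such an effect, but none of my controls could reveal it. Leaving it out is easy, since with no added agonist and magnesium present at −60 mV, NMDA current should be slight.

I would not make the claim yet. I will repeat both pH steps in the same neurons with and without AP5, at matched pH, and take the AP5-free ratio as my reference. Until then, the fifth applies only with these blockers present.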